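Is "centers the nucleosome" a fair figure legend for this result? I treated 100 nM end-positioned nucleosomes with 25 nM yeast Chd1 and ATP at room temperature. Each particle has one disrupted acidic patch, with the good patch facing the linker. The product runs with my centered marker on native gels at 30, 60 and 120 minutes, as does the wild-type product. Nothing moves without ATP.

Best answer: Yes, that legend is fair. A centered band can mislead when an ISWI enzyme such as ACF acts on particles oriented like yours. It drives them onward toward the far end, which can take days when nucleosomes outnumber the enzyme.

You used Chd1, which centers nucleosomes even with one defective patch, so there is no reason to expect that later departure or to add a multi-day incubation. Quantify the centered band as a fraction of each lane, show the wild-type and no-ATP controls, and report your plateau in the ordinary way.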